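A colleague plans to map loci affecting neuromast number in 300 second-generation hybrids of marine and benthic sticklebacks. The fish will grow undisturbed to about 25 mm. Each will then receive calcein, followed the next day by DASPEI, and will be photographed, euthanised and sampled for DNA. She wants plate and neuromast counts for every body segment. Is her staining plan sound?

The concern with DASPEI is that labelling becomes unreliable when the same developing stickleback is stained again and again. That is an anecdotal finding on which labs differ, and anyone planning a time course should check it against stage-matched siblings stained for the first time. Here, each hybrid meets the dye once, at the end of its life, so the concern does not apply. One round of calcein and DASPEI shows both structures well enough to score hybrids segment by segment. She should proceed as planned.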